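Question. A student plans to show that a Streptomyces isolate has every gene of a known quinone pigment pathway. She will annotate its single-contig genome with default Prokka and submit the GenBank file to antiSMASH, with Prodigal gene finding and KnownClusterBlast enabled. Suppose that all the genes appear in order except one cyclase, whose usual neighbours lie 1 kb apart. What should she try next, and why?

Model answer. Many would resequence to close an assembly gap, but this region is already continuous.

Her evidence is an inventory compiled under fixed admission rules. Such rules consistently exclude genuine items that have some unexpected property, and the finished inventory gives no hint of them. Maize geneticists meet this when they require a fertility-restoring mutation in all fertile offspring: a plant restored by a different mutation makes them discard the true gene.

Here the disqualifying observation could be a single doubtful tRNA. Prokka removes coding sequences that overlap predicted RNAs, even on the opposite strand. Enabling Prodigal in antiSMASH gives no protection, since it runs only on records without gene annotations. She could therefore report an incomplete pathway when the cyclase occupies that kilobase.

She should rerun antiSMASH with the same options on the unannotated FASTA assembly, and search the interval with tblastn using the reference cyclase. If the overlap filter is to blame, rerunning Prokka with `--cdsrnaolap` should also restore it. A full-length homologue in the expected position should be scored as present, with the conflict noted.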